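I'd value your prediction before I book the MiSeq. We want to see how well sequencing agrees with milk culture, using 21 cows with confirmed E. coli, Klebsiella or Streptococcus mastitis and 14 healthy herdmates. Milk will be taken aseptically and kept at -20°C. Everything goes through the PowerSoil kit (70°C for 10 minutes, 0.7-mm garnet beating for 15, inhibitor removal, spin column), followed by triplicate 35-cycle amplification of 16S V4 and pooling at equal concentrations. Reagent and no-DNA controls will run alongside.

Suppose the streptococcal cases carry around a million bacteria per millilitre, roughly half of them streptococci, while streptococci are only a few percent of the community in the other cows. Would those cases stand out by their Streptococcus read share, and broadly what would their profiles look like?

Yes, they should stand out clearly. I'd expect Streptococcus to be the largest or one of the largest genera in those cases, at very roughly 25 to 60% of reads, against a few percent or less in the other cows.

My one hesitation is lysis, since streptococci have tough walls and fairly coarse garnet beads might recover them less well than another kit would. But how much could that do? If they were recovered at a third of the efficiency of everything else, a true 50% would read as 25%, while a true 3% would read as about 1%. Every sample gets the same extraction, so the percentages move and the gap survives. At a million bacteria per millilitre, those cases should also have enough template to swamp reagent background, even with 35 cycles.

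So picture one big Streptococcus block, usually dominated by a single sequence variant, with the remainder spread across milk and teat taxa such as Staphylococcus, Corynebacterium and gut-associated anaerobes. I'd book the run.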